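Can putting more into a test get less out of it? DNA extracts from sheep nasal swabs can inhibit the PCR used to detect a respiratory bacterium, possibly through their abundant background DNA. A tenfold dilution can therefore reveal carriers that the undiluted extract misses.

Seawater chemists face something similar when they pool two surfactant extracts for a dye assay. Negatively charged surfactants from one hide positively charged ones from the other, probably by pairing with them and excluding the dye. In both cases, the attempt to gain signal also supplies something that suppresses it.

**Exercise**

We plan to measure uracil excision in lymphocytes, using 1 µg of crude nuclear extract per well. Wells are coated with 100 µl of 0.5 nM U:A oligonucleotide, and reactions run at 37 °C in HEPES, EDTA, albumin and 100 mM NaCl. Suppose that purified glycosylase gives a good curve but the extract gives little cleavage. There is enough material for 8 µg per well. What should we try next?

**Solution**

Only the complex mixture is performing badly, and increasing it would multiply any interferent along with the enzyme. The extract corresponds to the undiluted swab DNA. Its DNA-binding proteins resemble the negative surfactants, since they probably hide one reaction partner, the oligonucleotide, from the other. Moving to 8 µg would strengthen the false impression that these cells lack activity.

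Dilution, which helps with swabs, is insufficient here. In this buffer, expect slight excision even below about 0.5 µg per well, and increasing inhibition above that approximate threshold.

The next step is to add nonspecific competitor DNA, which restores the proportionality between extract and activity. Put herring sperm DNA at 1 µg/ml into all reactions, standards included. Run 1, 2, 4 and 8 µg of extract, and work where activity per microgram is constant. If it still falls with load, add excess purified glycosylase to extract-treated wells before the alkali step. Less cleavage than in wells never exposed to extract suggests continued masking, so titrate the competitor at your highest load.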